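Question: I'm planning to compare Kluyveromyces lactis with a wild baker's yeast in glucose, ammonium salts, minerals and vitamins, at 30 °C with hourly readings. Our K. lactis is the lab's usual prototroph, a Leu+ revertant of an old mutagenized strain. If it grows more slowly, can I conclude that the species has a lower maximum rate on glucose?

Best answer: Your representative of the species has a history of being broken and selected for recovery. Defects can persist unnoticed in such stocks, and are then read as natural traits. Cricket researchers face this when their "normal" colony already carries a deletion in a clock gene, making the controls' daily rhythms misleadingly poor.

Your Leu+ label certifies growth without leucine, at no particular speed. If the enzyme recovered only partly, you would underestimate the species. That is just a suspicion for your strain, but it happens in Pichia pastoris. X-33, sold as wild type, has an impaired His4 (C557G) and over 70 other mutations inherited from GS115. It needs histidine in preculture and culture to reach its maximum rate, and Y-11430 (CBS7435) is the proper wild-type reference.

So sequence your reverted gene, and compare exponential rates with no leucine, your usual supplement and double that, treating the precultures likewise. Include an unmutagenized K. lactis. A lingering defect should show as a response to leucine that this strain largely lacks. Either way, use unmutagenized isolates for the species comparison.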